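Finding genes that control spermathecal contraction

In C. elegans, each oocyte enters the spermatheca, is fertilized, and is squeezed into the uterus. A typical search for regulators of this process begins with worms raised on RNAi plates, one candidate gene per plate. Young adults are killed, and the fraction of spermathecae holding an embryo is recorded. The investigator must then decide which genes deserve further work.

The usual approach is to pursue only genes that raise this fraction, but it can discard real regulators. A knockdown with ordinary occupancy may fail most transits in immobilized animals. Crawling possibly helps expel embryos, in which case larger counts will not reliably help. Promote genes by counting, and exclude them only after filming.

1. Score occupancy beside empty vector and plc-1 RNAi, which fills nearly every spermatheca. Advance genes with raised occupancy or embryo fragments.
2. Film the others too, starting with paralogs and pathway partners of hits. Call unfilmed genes unresolved.
3. Mount live young adults on 5% agarose with 0.05 µm polystyrene beads. Record one of the first three ovulations, ideally the first, at one frame per second until exit or for 30 minutes. DIC should suffice, and GCaMP adds calcium information. Fix the mounting unless controls almost always succeed.
4. Classify transits as successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open.
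5. Time entry (start of entry to distal neck closure), dwell (neck closure to valve opening, possibly negative), and exit (valve opening to closure behind the embryo). Report unfinished transits as failures.
6. Choose the sample size knowing that n animals miss a failure rate p with probability (1 − p)^n. Five miss a 30% defect 17% of the time. Film at least ten after any abnormality.
7. Compare failures with identically mounted controls by Fisher's exact test, and compare timings. Drop a gene only if both assays are normal, remembering that knockdown may be incomplete.

Report both assays, since slow but successful transit also raises occupancy. Evidence for outright misses is thin, and their frequency is unknown. Sensitivity to mounting could also explain them, so describe such hits as defective under immobilization.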